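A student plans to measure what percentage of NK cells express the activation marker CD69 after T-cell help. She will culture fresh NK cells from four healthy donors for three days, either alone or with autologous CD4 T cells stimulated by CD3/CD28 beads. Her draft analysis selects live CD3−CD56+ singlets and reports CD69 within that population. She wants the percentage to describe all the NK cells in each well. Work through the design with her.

Question 1. Will her gate capture the population she wants?

It will in the NK-only wells, but not in the mixed wells. On contact with activated CD4 T cells, a fraction of NK cells acquire CD3 from them, and many stain dimly for CD4. Excluding CD3 removes roughly 5–40% of the NK cells, so her percentage would describe only the remainder.

Question 2. Could she treat the CD3-positive NK cells as the ones that received help?

No. Contact with activated CD4 T cells strongly increases NK killing, but whether the CD3-positive cells are the better killers is unsettled. Her comparison should be between whole NK populations from mixed and NK-only wells.

Question 3. What should she do?

Before mixing, she should label the NK cells with 5 µM CFSE for 10 minutes at room temperature and wash them. At harvest, she should stain for CD56, CD16, CD3 and CD69 for 30 minutes at 4 °C in the dark. She should report CD69 among all live, CFSE-positive singlets, allowing for dye dilution, whatever their CD3 signal.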